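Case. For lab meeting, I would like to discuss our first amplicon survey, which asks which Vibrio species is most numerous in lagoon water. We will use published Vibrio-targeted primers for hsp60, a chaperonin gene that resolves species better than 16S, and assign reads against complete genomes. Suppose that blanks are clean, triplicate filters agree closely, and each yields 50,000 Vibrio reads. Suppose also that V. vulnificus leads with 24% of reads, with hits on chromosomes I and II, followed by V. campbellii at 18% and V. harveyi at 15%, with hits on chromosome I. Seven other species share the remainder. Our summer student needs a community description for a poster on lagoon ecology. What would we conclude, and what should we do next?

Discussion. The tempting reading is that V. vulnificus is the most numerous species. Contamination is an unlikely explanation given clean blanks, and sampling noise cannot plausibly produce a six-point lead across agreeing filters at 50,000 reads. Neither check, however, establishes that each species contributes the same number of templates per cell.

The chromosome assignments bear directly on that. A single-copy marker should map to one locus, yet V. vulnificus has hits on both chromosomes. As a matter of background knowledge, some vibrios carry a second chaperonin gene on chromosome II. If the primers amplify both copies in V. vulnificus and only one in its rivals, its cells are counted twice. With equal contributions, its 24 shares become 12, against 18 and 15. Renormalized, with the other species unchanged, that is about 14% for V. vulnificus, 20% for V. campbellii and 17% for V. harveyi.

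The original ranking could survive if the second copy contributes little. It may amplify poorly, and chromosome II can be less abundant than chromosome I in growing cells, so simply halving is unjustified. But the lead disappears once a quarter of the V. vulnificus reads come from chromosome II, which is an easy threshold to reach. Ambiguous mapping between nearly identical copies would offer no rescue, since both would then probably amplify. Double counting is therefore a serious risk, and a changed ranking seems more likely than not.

Could the existing reads supply the true order? Restricting them to chromosome I would still assume that every species releases its DNA and amplifies equally well. Primers spanning a genus need not bind a variable protein-coding gene equally, and small differences compound: a 2% advantage per cycle becomes about 1.8-fold over thirty cycles. That is larger than any gap among these three species, and every filter would repeat it. Copy number gives a likely direction for the V. vulnificus error, but it cannot calibrate the survey.

The next step is therefore to process mixtures of counted cells of the detected species through the whole workflow, including extraction. An even mixture gives each species' ratio of read share to cell share. Dividing the field shares by those ratios and renormalizing gives estimated cell shares. A second, uneven mixture tests that correction and shows how large a lead must be before it can be believed.

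Until then, the poster should report ten detected species, with V. vulnificus, V. campbellii and V. harveyi contributing the most hsp60 reads. It should label the percentages as read shares and say that V. vulnificus is probably overrepresented, possibly around twofold, so it may well not be the most numerous. No species should yet be ranked first by cell number.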